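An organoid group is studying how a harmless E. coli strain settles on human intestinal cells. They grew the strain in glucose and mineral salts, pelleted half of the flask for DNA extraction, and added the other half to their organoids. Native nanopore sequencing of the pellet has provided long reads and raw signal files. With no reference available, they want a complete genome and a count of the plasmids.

Most people would first assemble all the reads that pass ordinary quality checks. Whether that is sound follows from where the reads come from.

A pore reads whichever molecules reach it, so a run reflects the contents of the extraction tube. If that tube holds mostly mammalian DNA, it yields a small number of bacterial bases, B, and a large number of host bases, H.

Alignment to the host misses some fraction, f, of the host bases, including repeats that the reference represents poorly. The remainder therefore contains about B + fH bases, and its bacterial share is B/(B + fH). When H is far larger than B, even a small f can make that share low. Depth is then overstated, and host repeats can tangle the graph or close into false plasmids.

Such a mixture calls for a second criterion that identifies bacterial molecules directly. E. coli methylates adenine at Dam sites, mammals do not, and native signal reveals the mark without a bacterial reference. One would therefore assemble only the non-host reads that carry it.

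Here, however, the pellet was taken from the flask and never met the organoids. H is zero, so fH is zero and the bacterial share is already one. Selecting on methylation cannot raise it, and could discard short plasmid reads with few Dam sites. The ordinary procedure is right:

1. Basecall, trim adapters and remove poor reads, avoiding a length cutoff that would exclude small plasmids.
2. Divide retained bases by the expected genome size, about five million bases, to estimate depth.
3. Subsample if depth is excessive, then run a long-read assembler and polish the result.
4. Inspect the graph and map the reads back, checking for even coverage and reads spanning each circular junction.
5. Count the distinct, supported circles other than the chromosome as candidate plasmids.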